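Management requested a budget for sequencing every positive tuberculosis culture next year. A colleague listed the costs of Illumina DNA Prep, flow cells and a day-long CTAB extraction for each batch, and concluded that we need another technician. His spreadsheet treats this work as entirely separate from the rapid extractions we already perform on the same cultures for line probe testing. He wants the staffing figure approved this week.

The staffing figure assumes CTAB is necessary. Our line probe kit, GenoLyse, denatures DNA, yet its extracts can give comparable Illumina results once purified.

Before approving the post, split several inactivated cultures, including scanty ones, between both procedures. Ethanol-precipitate the GenoLyse lysates and clean them with an equal volume of AMPure XP beads. Screen with a roughly 600 bp mycobacterial PCR, then compare libraries, mapping and depth. Do not substitute Xpert buffer, which can fail despite generous yields. Failure rates are not established, so base staffing on our own timings and repeats.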